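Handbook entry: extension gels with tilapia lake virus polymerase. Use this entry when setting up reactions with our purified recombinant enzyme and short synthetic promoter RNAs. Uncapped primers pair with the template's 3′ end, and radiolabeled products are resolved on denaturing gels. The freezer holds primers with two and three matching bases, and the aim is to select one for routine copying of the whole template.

1. Start with two matches. Template base 2 occupies the incoming nucleotide site and base 3 is sequestered, so extra pairing seats the primer poorly.
2. Compare both primers with ATP and UTP, then add CTP, then use all four. Evidence is qualitative, and partial mixes can hide failure.
3. If CTP erases a product, shorten the overlap. CTP matches base 2 and probably outcompetes the primer.
4. Check activity with a dinucleotide complementary to bases 1 and 2. A blank no-primer lane excludes neither active enzyme nor competition.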